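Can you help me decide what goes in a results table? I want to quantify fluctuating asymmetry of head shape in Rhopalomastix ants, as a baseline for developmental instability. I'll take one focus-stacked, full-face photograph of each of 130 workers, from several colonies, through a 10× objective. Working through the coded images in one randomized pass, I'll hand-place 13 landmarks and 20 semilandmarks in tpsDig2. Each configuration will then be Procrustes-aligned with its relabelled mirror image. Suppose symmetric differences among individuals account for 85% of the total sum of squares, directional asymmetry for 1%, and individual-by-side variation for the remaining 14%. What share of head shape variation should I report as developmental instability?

I need to ask what, besides development, could make one side of a photographed head differ from the other. The mount holds the ant, but also sets its tilt, and a slight sideways rotation shifts landmarks at different depths by different amounts, making a symmetric head look asymmetric. Drying may distort it slightly, although head capsules are stiff. Lighting puts glare on the cuticle, and stacking can displace edges. Hand placement then adds independent errors on the left and right. Consistent biases go into directional asymmetry, while anything varying among specimens goes into the individual-by-side term.

With one photograph digitized once, that term contains both true fluctuating asymmetry and measurement error, with nothing to separate them. Coding and randomizing do not remove this noise. Could it be negligible? On a head roughly half a millimetre wide, I would expect real asymmetries of roughly a few micrometres, about the same as placement and tilt errors. Error could thus supply much or nearly all of the 14%, and measuring 130 workers does not shrink its share.

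So I would report no percentage as developmental instability from this design. I would label the 14% as “individual-by-side variation, including fluctuating asymmetry and measurement error” and treat it as an approximate upper bound. To get a baseline, I would independently remount and rephotograph the workers, or at least a few dozen across colonies, and digitize each image twice. A Procrustes ANOVA can then test the individual-by-side mean square against the remounting error and estimate the asymmetry component that remains.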